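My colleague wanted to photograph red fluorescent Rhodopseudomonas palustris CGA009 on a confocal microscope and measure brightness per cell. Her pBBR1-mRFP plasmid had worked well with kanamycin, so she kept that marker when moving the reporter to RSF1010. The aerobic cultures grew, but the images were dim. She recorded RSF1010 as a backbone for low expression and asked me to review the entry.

That conclusion is premature, because many imaged cells may lack the plasmid. In CGA009, kanamycin can maintain pBBR1-mRFP yet fail when the origin becomes RSF1010 or the cargo becomes lacZ. She should rebuild with gentamicin resistance and select at 300 µg/mL. Since the evidence is limited, she should check both RSF1010 versions by qPCR on mid-exponential total DNA, dividing marker copies by chromosomal dxs copies. Below one indicates poor maintenance. She should also time each drug's arrest of wild type, then plate without antibiotic for ten days, favoring quick arrest without survivors.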